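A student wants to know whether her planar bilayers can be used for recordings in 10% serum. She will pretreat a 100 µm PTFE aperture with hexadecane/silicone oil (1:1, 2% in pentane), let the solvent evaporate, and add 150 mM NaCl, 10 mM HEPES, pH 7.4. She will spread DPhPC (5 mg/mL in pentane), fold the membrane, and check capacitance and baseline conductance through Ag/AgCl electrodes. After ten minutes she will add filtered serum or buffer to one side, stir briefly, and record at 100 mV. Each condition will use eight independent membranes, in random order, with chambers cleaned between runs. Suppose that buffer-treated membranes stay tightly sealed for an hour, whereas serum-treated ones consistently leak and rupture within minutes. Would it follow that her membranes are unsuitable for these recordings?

I first want to separate what serum does from what the act of adding it does. Adding liquid to one side creates a pressure difference, stirring stresses the film, and 100 mV encourages defects to grow. The buffer-treated membranes experience all of these and last an hour. Serum is also roughly isotonic with this saline, so a tenfold dilution should create little osmotic stress. Residual pentane is likewise common to both groups.

The electrodes deserve a thought, since serum proteins can foul Ag/AgCl and shift its potential. However, chloride remains nearly unchanged, and a modest offset should produce drift rather than leakage followed by rupture. The filter could shed wetting agents, but these would be diluted and largely bound by serum proteins, making them an unlikely main cause. Cleaning and random ordering argue against carryover.

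The pretreatment is more interesting. Hexadecane and silicone oil remain after the pentane evaporates, forming the rim that joins the bilayer to the PTFE. Serum proteins can adsorb and unfold at oil surfaces, while albumin and lipoproteins can take up hydrophobic material. Failure could therefore begin at the rim rather than in the DPhPC itself. Would that undermine her conclusion? It would if she claimed that serum destroys DPhPC bilayers in general, or named a mechanism. But the rim is part of the membrane she intends to use, and a leak there spoils a recording just as thoroughly as a leak in the middle. Her test reproduces the intended use, so either route counts as a real failure.

Yes, I would accept that her membranes, prepared this way, are very likely unsuitable for recordings in 10% of this serum at 100 mV. I am confident in that limited reading, and she can go ahead as planned without further controls. The result would leave open whether a different pretreatment, aperture or lipid could work, but she does not need to settle that to answer her question.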